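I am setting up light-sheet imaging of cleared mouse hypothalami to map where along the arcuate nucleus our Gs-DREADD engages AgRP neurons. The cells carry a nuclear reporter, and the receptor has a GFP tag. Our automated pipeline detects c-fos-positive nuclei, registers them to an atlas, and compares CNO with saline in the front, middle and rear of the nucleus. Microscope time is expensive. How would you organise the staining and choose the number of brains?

Build the map from phosphorylated CREB (pCREB), and give c-fos a secondary channel. AgRP neurons can respond to Gs with CREB phosphorylation, and promote feeding for days, without making detectably more c-fos. It is Gq that yields c-fos in these cells, with no evident pCREB increase. Imaging every nucleus cannot recover a marker that was never induced, so your present pipeline could draw an empty map of a responsive population.

First, check that the pCREB antibody tolerates clearing and reaches the full depth of the arcuate. Tissue from mice fasted for 20 hours provides a positive control, which you should also examine in conventional sections. Immunolabel GFP, in companion samples if channels are short, because native fluorescence can miss functional receptor.

Second, run a pilot in freely fed mice soon after lights-on, keeping hunger-driven pCREB low. Perfuse two hours after 1 mg/kg intraperitoneal CNO. Include saline-treated receptor mice, CNO-treated reporter-only mice, and CNO-treated Gq mice to demonstrate that the pipeline can find c-fos.

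Third, segment reporter nuclei and calculate 100 × (pCREB-positive reporter nuclei) / (all reporter nuclei) for each region of each brain. The mouse is the replicate. Disable any quality filter that rejects brains with little c-fos.

Fourth, take the pilot pCREB difference Δ and between-mouse standard deviation σ, and book about 16(σ/Δ)² + 1 brains per group. That provides 80% power for one prespecified comparison at two-sided α = 0.05. Correcting for three regional tests will require more.

Finally, check function in parallel animals. Look for hypothalamic Agrp mRNA to rise two- to threefold at two hours, with little movement in Npy, and track food intake for 72 hours.

The marker pattern rests on little evidence, from one dose and interval, so inspect both channels in your pilot. Describe c-fos as unchanged only if its confidence interval fits within a margin set in advance.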